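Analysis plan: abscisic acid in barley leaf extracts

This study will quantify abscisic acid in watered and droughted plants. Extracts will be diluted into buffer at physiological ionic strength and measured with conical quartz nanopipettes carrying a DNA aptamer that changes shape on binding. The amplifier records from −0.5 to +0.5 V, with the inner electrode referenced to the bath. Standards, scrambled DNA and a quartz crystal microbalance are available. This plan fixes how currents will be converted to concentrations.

The primary readout will be fractional current change on the low-current branch. A contracting aptamer layer concentrates its charge, which increases the high current and decreases the low current. It is also thought to slow ions, which decreases both. The effects thus reinforce each other on the low branch and largely cancel on the high branch. Expansion reverses each effect. Selecting the larger current could therefore conceal the response.

1. We will use openings near 10 nm, so that the radius matches a layer about 5 nm thick. A 20 nm opening may give no response.

2. We will identify each sensor's branches from a blank sweep and calculate r = log10(|I(+V)|/|I(−V)|). Successful coating should give roughly −0.5, with the low branch at positive bias.

3. We will test the tethered aptamer on the microbalance. A frequency rise on binding suggests contraction and predicts a lower readout, while expansion predicts a higher one. The hormone's charge will not be used to predict direction.

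4. We will calibrate S = (I − I0)/I0 at +0.5 V, where I0 is the blank current. Extracts will be diluted into the empirically responsive range and read by interpolation. We will not impose a binding isotherm, and will include standards far below the solution dissociation constant because saturation may come early.

5. Any transport model will represent the DNA as a charged, ion-permeable layer. For a thickness change from h0 to h, charge density becomes ρ0·h0/h and diffusivity becomes D0·h/h0. Scaling charge alone underestimates the signal. The diffusivity rule is assumed, so predictions will be treated as qualitative.

6. Full sweeps will be retained at every concentration. Contraction should make r more negative and expansion less negative, with little trend at negative bias. Scrambled sensors should not respond.

Support for this approach is limited to very few aptamers and one pipette design, so we will compare both polarities in the standards before analysing extracts.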